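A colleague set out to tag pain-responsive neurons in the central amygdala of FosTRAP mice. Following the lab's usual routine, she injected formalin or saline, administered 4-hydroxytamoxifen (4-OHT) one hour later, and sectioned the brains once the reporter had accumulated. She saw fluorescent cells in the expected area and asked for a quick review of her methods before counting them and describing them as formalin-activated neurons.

That description is not yet justified. This nucleus also reacts to restraint and skin puncture, and CreER from those events outlasts them. An early dose probably tagged some of those neurons, although the size of the error at one hour is unknown. Subtracting the saline mean would adjust the total while leaving each cell's identity uncertain.

She should repeat the labeling with 4-OHT about five hours after the injection. By then a sham injection contributes little, whereas formalin is still driving the amygdala. Extending the wait to just two hours is unlikely to be enough.

Since the best delay has not been pinned down, she should cross formalin and saline with two-hour and five-hour delays and add a 4-OHT-only baseline. The right schedule brings saline down toward baseline and preserves a clear formalin signal, however modest the total. Comparisons should use matched anatomical levels, with animals as replicates.

The revised methods should acknowledge that late tagging emphasizes the onset of sensitization and can overlook neurons that fire only early on.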